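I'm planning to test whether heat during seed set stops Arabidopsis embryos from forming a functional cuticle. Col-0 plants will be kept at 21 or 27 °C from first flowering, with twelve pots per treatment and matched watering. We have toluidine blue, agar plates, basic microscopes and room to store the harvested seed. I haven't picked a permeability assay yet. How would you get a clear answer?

Best answer: Your question is about one window of development, so think about how long after that window you take the reading. The longer you wait, the more opportunities there are for something else to produce the same symptom, and an endpoint won't tell you when it started.

The easy route would be to collect seed and stain dark-grown seedlings. But a cuticle that held in the seed can fail later, possibly because the seedling expands so fast. That mismatch occurs with a cutin mutant. Whether heat can produce it is an open question, but if so, you would report that warm embryos never sealed when in fact they did.

I would dissect out the embryos and stain them directly, once they fill the seed and before they dry. Staging needs particular care, because warmth changes developmental speed and normal embryos take up dye freely until roughly mid torpedo, tightening progressively thereafter. Mark flowers at opening, follow an age series at each temperature, and match the treatments by embryo stage.

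Reject any embryos that you nick. Give the others one minute in 0.05% toluidine blue plus 0.4% Tween 20, then five rinses in tap water, and photograph them beside undyed controls. The 21 °C embryos should stay mostly unstained. If they do, extra staining in the 27 °C embryos supports an effect of heat on the embryonic barrier.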